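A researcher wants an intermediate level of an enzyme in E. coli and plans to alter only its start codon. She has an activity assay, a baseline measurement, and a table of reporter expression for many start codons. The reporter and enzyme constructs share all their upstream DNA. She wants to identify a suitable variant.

**Can the table identify her codon?**

It cannot do so reliably. Between genes, strengths can differ severalfold and change order, canonical starts included.

**Why is shared upstream DNA insufficient?**

The coding region also influences initiation, probably through mRNA folding and alternative starts nearby.

**What should she do?**

She should replace the enzyme's own start with NNN, screen for the desired activity against the parent, and then sequence, rebuild and retest the hits. With an even pool, 100 colonies give about a 99% chance of success if three codons are acceptable.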